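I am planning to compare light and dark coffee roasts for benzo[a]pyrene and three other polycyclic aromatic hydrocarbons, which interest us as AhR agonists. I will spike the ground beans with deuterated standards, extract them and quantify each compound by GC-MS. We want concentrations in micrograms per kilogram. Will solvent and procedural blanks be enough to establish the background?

Yes, those blanks suit the job. Background needs extra thought when AhR activity is read in living cells. In a HepG2 reporter line, DMEM alone produces a large signal that FBS dampens erratically. Your mass spectrometer measures the compounds themselves, with no cells or medium involved.

Carry a procedural blank through every extraction batch, and inject solvent after high standards to catch carryover. Include a spiked coffee for recovery. Then quantify against your internal-standard calibration and compare the roasts as planned.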